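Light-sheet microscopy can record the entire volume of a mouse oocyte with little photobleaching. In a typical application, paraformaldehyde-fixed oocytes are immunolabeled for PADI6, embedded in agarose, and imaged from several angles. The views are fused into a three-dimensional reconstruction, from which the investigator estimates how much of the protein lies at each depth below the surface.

Label these specimens promptly after fixation, with one hour in primary antibody at room temperature. The lengthy incubations usual in light-sheet work can give lattice proteins a false cortical shell, as can overnight storage before labeling. Better optics cannot correct a pattern already present in the specimen.

Because the effect is not seen consistently across laboratories, compare immediately labeled oocytes with others held overnight first. Divide mean cortical by mean interior signal in the central plane, excluding the nucleus. A rise after storage indicates an artifact. Accept a shell only when physical sections confirm it.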